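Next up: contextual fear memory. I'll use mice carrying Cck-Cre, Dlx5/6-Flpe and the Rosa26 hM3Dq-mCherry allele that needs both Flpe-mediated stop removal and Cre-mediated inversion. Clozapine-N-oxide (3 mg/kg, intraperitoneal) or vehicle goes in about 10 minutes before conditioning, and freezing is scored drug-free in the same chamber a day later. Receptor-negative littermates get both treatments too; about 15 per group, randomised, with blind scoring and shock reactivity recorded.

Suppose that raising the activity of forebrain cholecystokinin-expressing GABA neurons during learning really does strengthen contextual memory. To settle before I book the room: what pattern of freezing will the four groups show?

Your targeting relies on each recombinase reporting the intended identity. Cre labelling works most cleanly when a marker is confined to one cell class, whereas Cck is also expressed in many excitatory neurons. Requiring Dlx5/6-Flpe deals with that by restricting the receptor to forebrain GABA lineages. Recombination is permanent, so some cells with weak or past Cck expression will be included. To erase your effect, though, the cross would have to miss most intended neurons or recruit a strongly opposing population. That is unlikely with these drivers, and mCherry with Cck staining can define the population's purity.

The freezing assay, developed in ordinary mice, relies on comparable shock perception and movement. Yours should meet those conditions: you record shock reactivity, test drug-free, and have receptor-negative mice to reveal effects of clozapine-N-oxide itself. The drug should also be acting by conditioning.

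Given your premise, expect receptor-positive mice given clozapine-N-oxide to freeze most the next day. Receptor-positive vehicle mice and both receptor-negative groups should freeze at similar, lower levels, giving a genotype-by-treatment interaction. Go ahead and book the room, and use a moderate shock that leaves control freezing room to rise.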